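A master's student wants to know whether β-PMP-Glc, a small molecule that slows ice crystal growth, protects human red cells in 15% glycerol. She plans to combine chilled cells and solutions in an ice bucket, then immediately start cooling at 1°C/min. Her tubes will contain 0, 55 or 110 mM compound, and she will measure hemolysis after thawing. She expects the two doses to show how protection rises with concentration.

**1. What would this quick experiment get wrong?**

It could condemn a useful additive. With cold or skipped preincubation, expect 110 mM to leave integrity 10–20 percentage points below glycerol alone. After 5–10 minutes at room temperature, expect a similar margin above it. The glucoside may need warmth to enter cells or interact with membranes, although this is unproven.

**2. How should she prepare the tubes?**

She should start with 10 minutes at room temperature, staggering additions to equalize exposure. Because evidence for this window is narrow, she should also compare 0, 5, 10 and 30 minutes, warm and cold, each against matched glycerol controls. Post-thaw survival must decide, since an overlong exposure can reduce it without lysing unfrozen cells.

**3. Will half the dose give half the protection?**

She cannot assume so. At 55 mM, this compound can do worse than no additive. She should titrate above and below 110 mM, remembering that a reduced dose, like an inadequate incubation, can reverse the benefit.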